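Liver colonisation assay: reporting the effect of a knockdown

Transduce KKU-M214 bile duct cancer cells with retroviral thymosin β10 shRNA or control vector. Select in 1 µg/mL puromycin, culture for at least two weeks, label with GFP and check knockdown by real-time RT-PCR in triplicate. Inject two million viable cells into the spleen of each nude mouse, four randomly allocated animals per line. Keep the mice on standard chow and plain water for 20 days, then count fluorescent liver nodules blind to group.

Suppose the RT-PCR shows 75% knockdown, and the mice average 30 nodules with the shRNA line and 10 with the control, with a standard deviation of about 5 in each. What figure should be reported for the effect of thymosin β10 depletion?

Your two lines share a parent, retroviral transduction, selection, cell dose and time in the mouse, so most handling effects should cancel. One thing that would not cancel is loss of knockdown, since only the shRNA line has any to lose and the mice receive no puromycin. But an integrated, constitutive hairpin needs no drug to keep working, and you have confirmed knockdown after at least two weeks of culture. Silencing would have to be extensive and early to matter, because nodule number depends heavily on survival and seeding in the first few days. That is unlikely in a 20-day assay. Any fading would also tend to make the groups more alike, so it would not create a threefold excess.

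GFP labelling could also differ between the lines, as they are labelled separately. To explain 30 nodules against 10, though, you would have to miss about two thirds of the control nodules while seeing nearly all the others. A labelling gap that large would be obvious in the cultures before injection, and modest brightness differences would affect only the smallest deposits.

The hairpin sequence is the other difference, so describe the result as obtained with this shRNA. Off-target activity is not excluded, but nothing here points to it, and an actin-binding protein is a credible regulator of colonisation.

I would report a threefold increase in liver nodules with thymosin β10 shRNA: 30 ± 5 against 10 ± 5 (mean ± SD, four mice per group) at day 20. That is 20 extra nodules per mouse, with a 95% confidence interval of roughly 11 to 29. State that knockdown was 75% at the transcript level before injection, and do not scale the effect up to complete depletion. Because the cells were injected into the spleen, call the outcome liver colonisation.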